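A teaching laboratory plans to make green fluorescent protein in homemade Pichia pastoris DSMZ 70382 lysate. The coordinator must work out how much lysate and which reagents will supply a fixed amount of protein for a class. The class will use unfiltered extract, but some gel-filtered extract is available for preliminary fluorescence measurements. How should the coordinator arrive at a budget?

**1. Most people would first rank energy sources in the spare filtered extract. Why would that distort the budget?**

Creatine phosphate with creatine kinase should win there. In the crude extract that the class will use, however, fructose-1,6-bisphosphate (FBP) gives about twice the yield of creatine phosphate. Following the filtered ranking would mean preparing roughly double the lysate and buying kinase too, although careful tuning of creatine phosphate could narrow the gap.

**2. How should the lysate requirement be calculated?**

Measure yield with 35% crude lysate, 40 mM FBP and 7.6 mM magnesium acetate in the complete reaction. Subtract the no-template signal and convert fluorescence to concentration with a protein standard. Divide the required protein mass by that concentration to get the total reaction volume, then multiply by 0.35 to get the lysate volume.

**3. Should the savings be spent on NAD, cyclic AMP and phosphate?**

No. NAD at 0.33 mM reduces yield, and the other two offer no detectable benefit. The coordinator should budget for crude lysate with FBP and buy none of these supplements.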